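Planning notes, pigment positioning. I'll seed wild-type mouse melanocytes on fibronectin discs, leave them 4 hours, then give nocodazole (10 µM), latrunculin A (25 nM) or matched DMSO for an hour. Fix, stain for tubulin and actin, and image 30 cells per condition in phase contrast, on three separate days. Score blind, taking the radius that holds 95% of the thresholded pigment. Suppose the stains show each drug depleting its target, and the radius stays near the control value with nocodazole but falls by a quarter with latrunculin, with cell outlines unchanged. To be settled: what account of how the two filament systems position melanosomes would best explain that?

The two drugs test what keeps already dispersed pigment in place. If microtubules were continually needed to hold melanosomes out, removing them should shrink the radius, and it doesn't. Removing actin does, so actin must resist some inward influence. A quarter off the radius is substantial, leaving roughly 56% of the enclosed area.

I would first ask whether the treatments did their jobs cleanly. Latrunculin at 25 nM is a low dose, and actin loss can make cells retract, dragging pigment inward. However, your stains show depletion, and retraction would need to approach a quarter of the cell radius, which unchanged outlines exclude. A few stable microtubules might survive nocodazole, but they are unlikely to sustain normal dispersion with the network visibly depleted at 10 µM.

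The more important limit is that an unchanged radius doesn't show whether melanosomes are moving. They could be carried outward on actin, or delivered by microtubules during the four hours of spreading and then tethered on actin. Both would give your result, so this limits the mechanism you can claim without undermining the requirement for actin.

The best account is therefore an opposition between the two systems. Actin, most plausibly through myosin-Va recruited by Rab27a and melanophilin, keeps melanosomes dispersed, while microtubule transport, though bidirectional, has a net inward effect through dynein. Latrunculin exposes that inward pull, whereas nocodazole changes little because the pigment is already near the edge and actin keeps it there. The inward role of microtubules is still an inference, which you can test by giving both drugs: nocodazole should prevent the clustering. To distinguish transport from tethering, cluster the pigment with latrunculin, then wash it out with microtubules depolymerised. Redispersal would show that actin can drive long-range outward movement itself.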